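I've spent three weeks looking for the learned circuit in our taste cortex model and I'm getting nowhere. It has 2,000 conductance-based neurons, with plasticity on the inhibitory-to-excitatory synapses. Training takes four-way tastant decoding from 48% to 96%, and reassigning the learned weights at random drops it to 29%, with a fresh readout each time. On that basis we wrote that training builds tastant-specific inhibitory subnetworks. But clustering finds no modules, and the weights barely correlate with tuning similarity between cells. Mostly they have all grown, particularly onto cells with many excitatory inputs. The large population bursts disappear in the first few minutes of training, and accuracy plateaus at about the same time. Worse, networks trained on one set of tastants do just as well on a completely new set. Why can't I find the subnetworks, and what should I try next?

The subnetworks probably aren't there. Your results suggest that plasticity strengthens inhibition and scales it to each cell's excitation, suppressing bursts that masked the tastant responses. That would help any tastant set. Random reassignment can leave strongly driven cells under-inhibited, so falling below your untrained 48% suggests damage and doesn't show that the gain needs learned wiring.

I'd stop clustering and run these, with plasticity frozen and fresh readouts:

1. Multiply the untrained inhibitory-to-excitatory weights by the trained mean over the initial mean, matching overall balance. Check that rates, irregularity and correlations resemble the trained network's, adjusting the scale if not. Accuracy near 96% means that this task needs no learned structure.
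2. Shuffle weights only among each cell's incoming inhibitory synapses. This preserves total inhibition while destroying any learned subnetworks. I expect accuracy to stay high.
3. Skip training and set inhibition proportional to each cell's summed excitatory weight, matching the trained mean. Compare this with uniform weights to separate per-cell balance from simply having more inhibition.
4. Train on unstructured input at matched rates. Similar accuracy would show that tastant exposure is unnecessary.
5. Decode burst-free trials from the untrained network, matching trial counts, to see how much bursts alone explain.

If the within-cell shuffle does hurt, subtract each cell's mean weight and check whether the residuals track presynaptic rate or shared input. Repeat the first control and the transfer test with similar mixtures too, since 96% could hide a small specific benefit.

Meanwhile, replace the subnetwork claim with what you have shown: inhibitory plasticity suppresses bursts and improves decoding in a way that generalises to new tastants.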